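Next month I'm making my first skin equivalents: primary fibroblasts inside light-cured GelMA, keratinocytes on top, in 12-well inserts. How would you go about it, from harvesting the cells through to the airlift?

I'd culture fibroblasts in 5% GelMA for a week, add keratinocytes, and airlift about three days later. Practise with cell-free gels first to find the lowest LAP concentration and shortest exposure that set reliably.

If starting from skin, separate the layers in dispase overnight at 4°C, then use trypsin on the epidermis and collagenase on the dermis. Allow two to three weeks for expansion. Use fibroblasts below passage 8 and keratinocytes by passage 3, harvesting at 70 to 80% confluence, since crowded keratinocytes differentiate early.

Dissolve GelMA in warm PBS with up to 0.1% w/v LAP, filter it warm and keep it dark at 37°C. Resuspend the fibroblasts in it at 0.5 to 1 million per mL, and pipette 200 µL into each 0.4 µm pore insert. Start with 405 nm light at about 10 mW/cm² for 30 to 60 seconds. Rinse, then culture in DMEM with 10% serum and 50 µg/mL ascorbate, feeding every other day.

Before seeding, coat the surface with collagen IV or fibronectin, because attachment to bare GelMA can be patchy. Add 500,000 keratinocytes in about 100 µL, let them attach for two hours, then top up with keratinocyte medium to 0.5 mL inside and 1.5 mL below. Make spare inserts so you can check coverage with calcein, as gaps rarely close after lifting.

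Once confluent, switch to differentiation medium with about 1.5 mM calcium and ascorbate overnight. Then empty the insert and keep the medium below just touching the membrane. Feed daily, or every other day in deep-well plates, removing any liquid on top. Expect stratification in about two weeks.

If fibroblasts stay round, run live/dead on a spare and shorten the cure, since even mild curing can kill sensitive cells, probably through radicals. If they still die, try the antioxidant N-acetylcysteine (5 mM, pH 7) for two hours before harvest, then wash it out. It may not help dermal fibroblasts, so compare with untreated cells. If keratinocytes won't form a sheet, add a thin cap of 10% GelMA for firmer footing. I'd also run a few collagen I gels at 2 to 3 mg/mL: they contract, but help distinguish cell problems from gel problems and give you a fallback.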